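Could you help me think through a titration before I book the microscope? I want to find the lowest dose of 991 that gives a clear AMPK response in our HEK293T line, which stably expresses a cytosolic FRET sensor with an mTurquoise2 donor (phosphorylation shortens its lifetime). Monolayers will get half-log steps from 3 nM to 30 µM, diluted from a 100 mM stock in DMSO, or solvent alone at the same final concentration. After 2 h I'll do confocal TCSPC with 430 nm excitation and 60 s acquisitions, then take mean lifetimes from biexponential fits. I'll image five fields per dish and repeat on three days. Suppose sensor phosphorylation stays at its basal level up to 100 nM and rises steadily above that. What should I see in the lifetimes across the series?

Your top dose, 30 µM, is high enough to make me ask whether 991 could alter the donor's lifetime directly. It would have to reach the chromophore or bind the fluorescent protein, but mTurquoise2's chromophore is buried in a rigid barrel, and there is no particular reason to expect such binding. Collisional quenching over a roughly 4 ns lifetime needs millimolar concentrations or more, even for an exposed dye. The DMSO is only 0.03% and is matched in your control. A direct effect is therefore very unlikely to shape this curve.

You should see mean lifetimes matching the solvent control at 3, 10, 30 and 100 nM, then progressively shorter lifetimes from about 300 nM through 30 µM. The curve would flatten at the top only if phosphorylation approached saturation.

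The first drop may be small relative to the scatter, so your lowest clear dose could be 300 nM or a step or two higher. Average the five fields per dish, and choose the lowest dose that falls convincingly below its same-day control on all three days.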